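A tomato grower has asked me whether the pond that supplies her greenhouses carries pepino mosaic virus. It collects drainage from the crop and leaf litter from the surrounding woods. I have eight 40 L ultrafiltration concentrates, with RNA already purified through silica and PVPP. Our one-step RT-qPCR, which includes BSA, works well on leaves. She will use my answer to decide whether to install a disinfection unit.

Success on leaves tells me little about concentrated pond water. Humic material can get through both columns and mask viral RNA, and BSA may hardly help. I will therefore add T4 gene 32 protein to 25 ng/µL final, with non-acetylated BSA at 400 ng/µL, in samples and standards alike. It probably supports reverse transcription and could win back several cycles, whereas diluting tenfold would cost me about 3.3.

The evidence is sparse and inconsistent between labs, and I should not assume it carries over to a plant virus. I will spike pepino mosaic virus RNA into the worst extracts and clean water, then run triplicates on one plate with no additive, either protein, and both. After allowing for native virus, extract Ct minus water Ct gives the delay. I will keep the mix with the fewest dropouts and shortest delay.

All eight samples then get that spike check with this same assay. Beyond roughly two cycles, I will dilute or repurify and repeat. A negative that still lags goes to her as inconclusive.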